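A half-mass band on a native gel can come from a protein complex that is whole in solution. I've been reading that the cross-linker DSSO possibly weakens an interface enough for electrophoresis to pull it apart, so good material gets thrown away.

Similarly, a yeast protein that forms visible foci in mild heat can be missing from the pelleted granules, although standard markers are there. It probably lets go during lysis. In both cases, a separation that seems to arise in handling gets blamed on the sample.

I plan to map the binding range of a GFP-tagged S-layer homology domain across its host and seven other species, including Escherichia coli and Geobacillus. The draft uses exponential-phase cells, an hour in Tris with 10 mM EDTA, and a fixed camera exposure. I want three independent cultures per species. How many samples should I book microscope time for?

Before multiplying, I notice that every cell meets a disruptive treatment before I see it. Whatever is weakly attached could vanish in every replicate, and the agreement would look convincing. EDTA is my counterpart of the gel or the lysis, though by different chemistry: it releases lipopolysaccharide and disturbs S-layers. The host, with its anchored wall polysaccharide, could reassure me as falsely as those granule markers. I would report too narrow a range.

I can't dismiss E. coli for lacking the usual ligand, either. Both it and Geobacillus can bind such a domain untreated and go dark in EDTA, probably because the ligand sits in the layer that is disturbed.

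So I'll split every culture, expected negatives included, and stain with about 0.16 µM probe for an hour at 37°C, with and without EDTA. Eight species, three cultures and two conditions make 48 samples, plus tag-only and binding-site mutant controls. I'll image each pair in one session and take the native binding range from the untreated halves.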